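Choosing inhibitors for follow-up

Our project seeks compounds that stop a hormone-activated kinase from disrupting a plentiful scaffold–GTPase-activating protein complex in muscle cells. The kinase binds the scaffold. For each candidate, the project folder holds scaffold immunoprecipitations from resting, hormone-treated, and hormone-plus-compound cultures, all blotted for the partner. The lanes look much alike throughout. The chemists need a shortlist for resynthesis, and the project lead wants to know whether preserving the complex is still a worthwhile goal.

Base the shortlist on the subunit ratio in kinase pulldowns.

1. Reject nothing using the existing blots. Scaffold bait samples the whole pool. If the kinase holds one complex in a hundred and disrupts half of those, even perfect protection changes the signal by about half a percent.
2. Precipitate total kinase from each condition, because this isolates the complexes the compounds should protect. Allow milligrams of lysate, and confirm steady inputs and recovery above IgG, since bands will be faint.
3. Measure partner/scaffold and scaffold/kinase, starting without compound. Hormone should lower only the first ratio. Without that difference, or without recoverable binding, this assay cannot rank candidates.
4. Advance compounds that return partner/scaffold toward its resting value while scaffold/kinase holds. List separately those that reduce both subunits together, because they reduce binding.
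5. Retest the shortlist on fresh cultures, as this readout has little validation beyond Akt.
6. Check downstream signaling before deciding the project's future. The ratio cannot establish this pool's importance or exclude preferential binding to partner-free scaffold.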